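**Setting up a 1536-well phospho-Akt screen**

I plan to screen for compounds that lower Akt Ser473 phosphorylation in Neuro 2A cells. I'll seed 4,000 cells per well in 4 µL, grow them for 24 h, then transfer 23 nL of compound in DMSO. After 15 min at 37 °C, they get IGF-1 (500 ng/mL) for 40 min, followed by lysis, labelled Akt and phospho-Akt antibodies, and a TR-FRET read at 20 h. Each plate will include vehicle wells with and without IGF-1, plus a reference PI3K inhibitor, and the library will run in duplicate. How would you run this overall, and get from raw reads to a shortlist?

The design suits a primary screen. Adding 23 nL to 4 µL gives about 0.6% DMSO, which is usually tolerated for an hour and is shared by the vehicle wells. A 10 mM stock gives about 57 µM compound. The short exposure also leaves little time for changes in cell number or Akt expression.

Evaporation deserves a thought, because 4 µL sits for a day before treatment and the lysate sits for another 20 h. It could distort the outer wells, but low-evaporation lids, a humidified incubator and sealing after lysis normally keep it small. The ratiometric read further reduces the effect of volume differences, so it gives no reason to change the format.

I would run the screen in this order.

1. Pilot a few vehicle plates and a reference inhibitor titration, aiming for a Z′ of about 0.5 or better and a stable IC50.
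2. Run the duplicates on separate plates, staggering additions so that every plate receives the same 15 and 40 min incubations.
3. Calculate each well's acceptor/donor ratio, keeping both raw channels. Percent inhibition is 100 × (stimulated vehicle − sample)/(stimulated vehicle − reference inhibitor), using that plate's control medians. The unstimulated wells confirm the IGF-1 response.
4. Inspect heat maps, correct consistent positional trends and repeat failed plates.
5. Select compounds that exceed three robust standard deviations from vehicle in both replicates, flagging those with abnormal donor counts.
6. Retest in dose response, alongside a viability assay and a counterscreen in which compound is added to already stimulated lysate.
7. Cluster the survivors by structure and check fresh samples by western blot for phospho-Ser473 and total Akt.

Your shortlist is the set of compounds that repeat, titrate, are inactive in the lysate counterscreen and lower phospho-Akt without lowering total Akt, ranked by potency and support from related structures.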